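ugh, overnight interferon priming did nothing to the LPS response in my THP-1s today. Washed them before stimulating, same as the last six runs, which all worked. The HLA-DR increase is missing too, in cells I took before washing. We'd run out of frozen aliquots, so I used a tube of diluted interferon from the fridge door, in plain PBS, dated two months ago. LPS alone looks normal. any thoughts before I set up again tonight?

The fridge interferon has almost certainly lost its activity. Dilute protein in plain PBS sticks to the tube and deteriorates over two months. HLA-DR was already flat before the wash and LPS alone works, so I'd leave the rest of the protocol alone.

For tonight, use a new vial or borrow a properly frozen aliquot of human IFN-gamma (mouse won't work). Use your usual dose, typically around 20 ng/mL, diluted into complete medium just before adding. If you can't get any, postpone, because adding more of the old stuff gives you an unknown dose.

Include unprimed, fresh interferon and old tube wells, and check HLA-DR tomorrow before committing to the LPS step. For an answer tonight, blot or stain for phospho-STAT1 (Tyr701) after 15 to 30 minutes of treatment. A response to fresh material alone confirms the diagnosis. If fresh interferon also fails, suspect the cells, test for mycoplasma and thaw an earlier passage.

When you make the new stock, reconstitute as the datasheet directs, dilute with 0.1% low-endotoxin BSA to at least 10 µg/mL, and freeze single-use aliquots in low-binding tubes at −80 °C. The BSA grade matters here because stray endotoxin overnight can tolerize the cells and blunt your LPS response.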